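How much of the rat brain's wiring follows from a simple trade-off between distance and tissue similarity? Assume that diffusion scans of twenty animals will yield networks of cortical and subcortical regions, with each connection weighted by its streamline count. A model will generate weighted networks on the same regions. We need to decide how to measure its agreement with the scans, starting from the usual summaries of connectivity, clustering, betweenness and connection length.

Every measured connection belongs to a particular pair of regions. Forming a distribution discards those identities, so max(KS), the largest distance between the summary distributions, cannot establish placement. Models of binary human cortex can score well while misplacing hubs and missing most long within-hemisphere edges. For weighted rat networks with subcortex the question is unsettled, so presume neither outcome.

To restore node identity, pair each region's modeled and measured degree and take the Spearman correlation, doing likewise for summed weights. To restore edge identity, let E and M be the measured and modeled edge sets at equal density. Recovery is |E ∩ M|/|E|, and the false fraction is 1 − |E ∩ M|/|M|. Because totals can conceal losses among long edges, calculate both in three length bands scaled to the rat, over 100 generated networks.

These numbers need reference points. Proximity alone produces some agreement, so fit a distance-only model and 20 random maps smoothed by five rounds of neighbor averaging. Animals also differ, so compute max(KS), Jaccard overlap and degree correlation between rats at matched parcellation and density.

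Credit the trade-off with reproducing the wiring only when its placement exceeds those baselines and approaches the agreement between rats.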